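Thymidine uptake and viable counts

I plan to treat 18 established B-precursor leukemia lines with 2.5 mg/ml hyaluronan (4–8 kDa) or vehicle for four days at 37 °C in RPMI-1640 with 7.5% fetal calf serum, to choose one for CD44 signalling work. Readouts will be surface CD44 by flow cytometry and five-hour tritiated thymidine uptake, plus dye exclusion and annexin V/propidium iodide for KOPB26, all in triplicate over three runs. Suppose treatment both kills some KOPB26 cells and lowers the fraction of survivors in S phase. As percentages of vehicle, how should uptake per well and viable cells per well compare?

I'll follow the thymidine first. It enters living cells, is phosphorylated, and goes into DNA in those replicating during the five-hour pulse. At harvest, DNA stays on the filter while free label washes away. Dead cells contribute essentially nothing, and survivors outside S phase very little. Uptake per well is therefore roughly the viable cell number multiplied by the S-phase fraction and the incorporation per S-phase cell.

The viable count keeps every cell with an intact membrane, cycling or not. It already reflects both the killing and any divisions missed over four days. Uptake shares those losses, then takes a further cut because fewer survivors are making DNA. Cells that have disintegrated vanish from both measurements, so I need absolute viable cells per well, as percentage viability would miss them.

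Could anything reverse that order? I wonder whether treated cells might incorporate more label each, for instance because their smaller population depletes the tracer less or their internal nucleotide pools dilute it less. To cancel a halving of the S-phase fraction, incorporation per replicating cell would have to double. Nothing here suggests a shift that large, and stressed cells more often replicate slowly. I also consider early apoptotic cells, which still exclude dye but have largely stopped making DNA. They would widen the expected gap, and the annexin V-positive, propidium iodide-negative population will show roughly by how much.

So I expect both readouts to fall below vehicle, with uptake per well falling further than viable cells per well. As an illustration, if viable cells are 60% of vehicle and the S-phase fraction drops from 40% to 20%, uptake should be about 30% of vehicle. Dividing relative uptake by relative viable count gives the relative incorporation per surviving cell, one half in that example.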